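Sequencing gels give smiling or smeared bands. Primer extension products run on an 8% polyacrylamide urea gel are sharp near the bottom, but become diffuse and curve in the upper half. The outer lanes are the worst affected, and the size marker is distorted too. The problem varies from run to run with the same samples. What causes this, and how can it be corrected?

Uneven heating is the likeliest cause. The centre of the gel runs hotter and faster than the edges, curving the bands, and overheating blurs them. The distorted marker points to the gel or run rather than your samples.

Run at constant power, typically 30 to 40 W for a 20 by 40 cm gel, 0.4 mm thick. Pre-run for 30 to 45 minutes and hold the glass at 45 to 50 °C. Clamp an aluminium plate against it to spread the heat, avoid draughts, and fill unused flanking wells with loading buffer.

The next suspect is leakage or uneven thickness at the spacers. Use a matched comb and spacers, clamp evenly over them, and check that the upper buffer level holds. Inconsistent polymerisation or buffer can also vary between runs, so use fresh ammonium persulfate, allow at least an hour to set, and make gel and running buffer from the same unprecipitated TBE stock. Flush urea from the wells immediately before loading 2 to 3 µl.

To distinguish these, run marker across the gel with thermometer strips at the centre and edge. A difference of several degrees implicates heat, while distortion at an even temperature suggests casting or leaks. If the upper bands become straight but remain crowded, run longer or use a 6% gel.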